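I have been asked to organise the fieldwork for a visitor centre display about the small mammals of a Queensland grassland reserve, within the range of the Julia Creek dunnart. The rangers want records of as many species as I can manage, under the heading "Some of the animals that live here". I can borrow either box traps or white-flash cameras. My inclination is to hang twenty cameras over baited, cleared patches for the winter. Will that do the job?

Every species has its own chance of being recorded by a given device, so a full memory card says little about whatever is missing from it. That matters when someone wants to treat a blank as an absence. Overhead flash cameras with infrequently renewed bait can confirm Julia Creek dunnarts far less often than box traps do. Teams differ in what they find on this, so if I had to rule that dunnart out, I would first check its nightly detection rate with both devices somewhere it lives.

But the heading says "Some of the animals". Nobody is claiming that the list is complete, and no single species has to be on it. All I need is the longest list I can get for the effort.

In this grassland, cameras record more species than box traps, and they are better at picking up planigales and long-haired rats. A separate calibration for the dunnart would not change my choice. I will borrow the twenty cameras, run them through winter as intended, and give the rangers every species I can confidently identify.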